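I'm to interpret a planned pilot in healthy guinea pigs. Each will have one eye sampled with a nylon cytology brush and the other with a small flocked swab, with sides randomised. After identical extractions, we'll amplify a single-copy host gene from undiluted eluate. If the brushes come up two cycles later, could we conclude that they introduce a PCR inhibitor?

A left-right difference would be the usual objection, but randomising sides covers that.

The inference rests on an unmeasured premise, that the rougher instrument supplies at least as much template. Roughness helps to free cells, yet they can still be missed, dropped or trapped on the way to the tube. In so small an eye, the brush might simply deliver less, and we'd waste time removing an inhibitor that isn't there.

In healthy cats, soft flocked swabs recover five to six times more host DNA than cervical brushes, probably aided by fit. I can only suspect something similar in guinea pigs, so I'll dilute both sets of extracts tenfold, using those strong enough to stay quantifiable. Without inhibition, each should shift by about 3.3 cycles, while a clearly smaller shift would suggest it. If both shift properly and the paired gap persists, I'll report roughly fourfold more DNA from the swab and choose it.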